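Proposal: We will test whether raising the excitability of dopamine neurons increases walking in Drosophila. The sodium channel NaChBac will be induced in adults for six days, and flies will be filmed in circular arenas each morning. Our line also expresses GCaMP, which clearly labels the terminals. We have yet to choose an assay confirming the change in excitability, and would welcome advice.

Review: The labelled terminals are tempting, but their signal lies downstream of the process you care about and may have other inputs. Such signals can persist when that process fails. Bacteria lacking their receptor for the iron carrier transferrin can still grow on it, probably because another transporter collects iron that leaks out.

Here, calcium admitted by slow NaChBac depolarisations could conceal lost spikes, and you might attribute altered walking to firing that isn't occurring. In Kenyon cells, axonal and dendritic responses recover by four days although spiking remains nearly absent, probably by this route. Your neurons may differ, since NaChBac excites some cell types, so this needs measuring.

Please specify in vivo whole-cell recordings from somata on day six, about ten cells per group, against identically induced controls without the channel. Apply one-second steps in 10 pA increments, extending the range until controls fire reliably. Count fast spikes and tally long plateaus separately. Claim increased excitability only if the same current yields more spikes. Should patching prove impossible, use cell-body imaging, including non-responding cells, and describe it as indirect evidence.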